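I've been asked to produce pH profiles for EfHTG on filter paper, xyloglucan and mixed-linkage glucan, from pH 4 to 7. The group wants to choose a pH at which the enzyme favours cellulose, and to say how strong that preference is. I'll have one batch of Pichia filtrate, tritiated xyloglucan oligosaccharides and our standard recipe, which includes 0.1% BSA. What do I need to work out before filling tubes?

The usual approach would be to vary pH in the standard recipe and divide the paper curve by each soluble curve, but those ratios would also reflect my choice of BSA. This enzyme does much less on paper at 0.1% than at percent levels, whereas the soluble reactions barely respond. I could report a weak preference for cellulose that was largely a property of my buffer. Scaling each curve to its own peak would only hide the depressed paper values.

So I'll work in this order.

First, I'll set aside one lot of paper with one pretreatment. In routine BSA, paper treated with 6 M NaOH gives roughly ten times the activity of untreated paper, so mixing them would wreck the curves.

Second, I'll compare 0.1% and 3% (w/v) BSA on all three donors in triplicate. Each reaction will be 20 µl, with filtrate, BSA, 0.1 M sodium succinate at pH 5.5 and 0.4–1.0 kBq of acceptor. It will go onto 20 mg of paper or contain 0.5% soluble donor. After 24 hours at 20 °C, I'll measure the labelled product and subtract matching heat-inactivated blanks.

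Third, I'll choose the level. If paper alone improves, I'll titrate BSA and try the lowest concentration that gives nearly full activity, since 3% is a working value and may not be the optimum. If the soluble donors improve too, I'll titrate on them as well and see whether the ratios move. If paper doesn't improve, I'll stay at 0.1% and look into how accessible the cellulose is. Should there be no time for this comparison, I'll use 3% everywhere.

Fourth, I'll run the pH series with that same BSA level for every donor, checking each mixture's pH after adding the protein.

Finally, I'll divide paper activity by each soluble activity at each pH, choose the pH from those ratios, and put the BSA concentration and paper treatment in the figure legend.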